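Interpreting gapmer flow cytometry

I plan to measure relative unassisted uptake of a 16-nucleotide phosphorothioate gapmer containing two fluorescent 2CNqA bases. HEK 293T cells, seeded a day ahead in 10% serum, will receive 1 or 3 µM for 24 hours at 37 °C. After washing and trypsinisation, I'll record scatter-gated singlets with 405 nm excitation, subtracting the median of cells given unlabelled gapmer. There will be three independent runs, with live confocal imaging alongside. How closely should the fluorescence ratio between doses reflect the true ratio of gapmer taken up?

Because you are comparing the same molecule in the same cells, its absolute brightness cancels. Quenching by neighbouring bases, or interaction between the two labels, applies equally at both doses. The ratio is distorted only by something that changes the signal per molecule with dose or adds an uncorrected background.

Crowding in endosomes could do the former. However, even at a generous local concentration of 100 µM to 1 mM, strands would average roughly 12 to 25 nm apart, whereas self-quenching needs contact or separations of a few nanometres. Protein binding, acidity and hybridisation might also affect brightness, but most gapmer should be in similar endolysosomal compartments at both doses. As an illustration, moving a tenth of it into a state half as bright would shift the ratio by only about 5%.

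Background deserves more attention, since 405 nm excites 2CNqA on the long-wavelength edge of its absorption and also excites cellular autofluorescence. Still, 24 hours with micromolar phosphorothioate should give substantial accumulation, and unlabelled gapmer is the appropriate blank. This would matter if the 1 µM population barely shifted from that blank, which your histograms will show directly.

Surface-bound gapmer could also be counted as uptake. Washing and trypsinisation remove much of the protein-bound material, and the remainder should be small beside a day's internal accumulation. Intracellular puncta without a strong membrane rim in your confocal images would support that.

I would expect the background-subtracted ratio to follow the true ratio of gapmer held by a typical cell closely, with a rough uncertainty of 10 to 20% if the low dose is well resolved. It need not be threefold, because unassisted uptake is partly saturable, so a smaller ratio would most likely reflect real uptake. The measurement describes total accumulation at 24 hours, including the large endosomal pool that never reaches the target RNA.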